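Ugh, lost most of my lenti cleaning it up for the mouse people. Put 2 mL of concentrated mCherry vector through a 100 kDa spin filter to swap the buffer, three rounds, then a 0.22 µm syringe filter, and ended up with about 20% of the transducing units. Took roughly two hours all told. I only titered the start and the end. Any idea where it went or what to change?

My bet is the spin filter, where lenti sticks and clumps at the membrane, followed by the syringe filter catching those clumps and retaining liquid. If it's VSV-G pseudotyped, it can also clump on its own once serum proteins are washed out, so even a gentler swap may lose a lot at 0.22 µm. Two hours alone shouldn't cost 80%.

Next time, use one pass through a 5 mL Zeba desalting column equilibrated in cold injection buffer. If the mouse people agree, filter the harvest through 0.45 µm PES, work aseptically and skip final filtration. Otherwise, use a prewetted 13 mm, 0.22 µm PES filter, chase with 200 µL of buffer, and make extra to cover the loss.

If you need the spin filter to concentrate, spin at about 1,500 × g at 4°C, stay above 500 µL, and rinse the membrane to recover vector. Save 10 µL after each step and titer everything together, comparing total TU. If recovery from the spin filter stays poor, pellet through 20% sucrose instead.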